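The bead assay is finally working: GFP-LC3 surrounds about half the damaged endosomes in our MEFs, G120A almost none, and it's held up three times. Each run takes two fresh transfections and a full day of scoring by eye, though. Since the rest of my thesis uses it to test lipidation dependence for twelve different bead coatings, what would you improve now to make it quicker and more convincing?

I'd add ATG5 knockout MEFs, make stable lines and automate the scoring before starting the coatings. Your result may reflect true lipidation dependence, but G120A can stay diffuse in wild-type cells yet be recruited in knockouts, possibly because endogenous lipidated LC3 outcompetes it.

1. Transduce parental and knockout MEFs with lentiviral GFP-LC3 or G120A at an MOI around 0.3, select, and sort pools for matched, low expression. Allow two to three weeks, then retest your current coating, with bead-free controls. Recruitment of both reporters in knockouts means lipidation is dispensable. Recruitment of neither, despite endosome damage, supports dependence.
2. Move to glass-bottom 96-well plates, with triplicate wells and automated imaging. Spin the beads down briefly to synchronize uptake, and fix at your established time.
3. Use CellProfiler or Fiji to find beads and measure GFP in a surrounding ring against local background. Validate against your hand-scored images, then freeze the settings.
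4. Score damage independently with galectin-3, and exclude external beads by staining before permeabilization. Report uptake, damage and LC3 recruitment among damaged endosomes separately, since coatings could change each.
5. Confirm key coatings with endogenous LC3 staining in ATG5 or ATG7 knockout MEFs and rescued controls. This tests lipidation independently of the mutant reporter.

Test each coating in all four lines. Include your current coating on every plate, aim for at least 100 damaged endosomes per condition, and use three independent runs as your replicates.

If virus is inconvenient, piggyBac also gives stable pools. Without an automated microscope, saved stage positions work well. Start with the analysis pipeline, because you can build it on existing images while the cells are under selection.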